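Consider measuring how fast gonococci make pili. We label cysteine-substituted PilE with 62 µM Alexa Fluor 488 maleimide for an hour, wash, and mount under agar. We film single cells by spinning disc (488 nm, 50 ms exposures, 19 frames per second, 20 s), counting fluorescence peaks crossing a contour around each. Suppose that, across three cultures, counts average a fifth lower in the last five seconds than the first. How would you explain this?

We would attribute the decline mainly to our illumination, through bleaching of the dye and possibly light damage to the cells, and would not read it as a natural slowing of pilus production.

The cells have no way of knowing when a movie starts, except that the laser comes on. Random fluctuations would give rises as often as falls, so a drop shared by three cultures points to something tied to filming. Growth dilutes labelled pilin, and conditions under agar can deteriorate, but these changes take many minutes, whereas our two windows are only 15 s apart.

The light, meanwhile, is nearly continuous: nineteen 50 ms exposures fill 95% of each second. A pilus is a thin, faint object, and we have washed away the free dye. Retracted pilin returns to the membrane for reuse, so we keep illuminating the same finite pool of label. As new pili become dimmer, some cross the contour without being detected. Excited dye also generates reactive oxygen species, which could slow assembly itself. Both effects lower the count, and the counts alone cannot tell us how much each contributes.

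The loss is large enough to matter. If it is roughly linear, averaging the whole movie puts our rate about a tenth below that of the first five seconds, which may already be slightly low.

To check, we would film fresh cells at reduced laser power, and film others only during the first and last five seconds, leaving them dark in between. Both should shrink the decline. Peak intensities sinking towards the detection threshold would indicate bleaching, while fewer events with peaks still comfortably above it would suggest damage. We would then estimate production from the first few seconds on previously unexposed cells, or extrapolate to zero exposure, using the lowest power that reliably reveals single pili.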